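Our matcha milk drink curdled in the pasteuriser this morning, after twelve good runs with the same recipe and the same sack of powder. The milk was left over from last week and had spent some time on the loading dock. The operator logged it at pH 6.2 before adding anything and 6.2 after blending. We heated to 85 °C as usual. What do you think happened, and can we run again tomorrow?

The milk had most likely started to sour. Fresh milk is pH 6.6 to 6.8, and at 6.2 its casein can curdle at 85 °C. It was already low before blending, so the matcha isn't the likely culprit.

You can run tomorrow with fresh milk after a full caustic and acid clean, checking that no curd remains in the plates or holding tube. Discard today's batch and the leftover milk, since neutralising won't make either safe.

Before starting, calibrate the meter and confirm the milk is in that pH range and has stayed at 5 °C or below. Then heat a cupful of the blend to 85 °C. If it stays smooth, go ahead, and make that pH check a stop rule for operators.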